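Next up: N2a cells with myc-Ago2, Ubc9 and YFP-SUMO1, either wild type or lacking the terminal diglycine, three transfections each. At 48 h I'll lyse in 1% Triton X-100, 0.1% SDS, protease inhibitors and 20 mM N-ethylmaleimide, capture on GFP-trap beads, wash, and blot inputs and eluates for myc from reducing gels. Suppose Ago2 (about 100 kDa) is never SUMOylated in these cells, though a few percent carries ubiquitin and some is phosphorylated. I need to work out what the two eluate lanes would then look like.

The beads capture YFP, while the blot detects myc, so a signal requires myc-Ago2 to come down with the bait or stick to the beads. Both arms contain YFP-SUMO1, Ubc9 and the same Ago2 forms. Direct sticking to beads, YFP or free SUMO1 should therefore be similar in both.

One difference would not cancel. Wild-type SUMO1 brings down many conjugated proteins, whereas the diglycine deletion brings down essentially free bait. Triton with 0.1% SDS is not fully denaturing, so Ago2 could travel with a SUMOylated partner and be enriched in the wild-type eluate. However, that association would fall apart in SDS sample buffer, leaving Ago2 at about 100 kDa. Reduction also removes disulfide-linked complexes.

The next question is whether another Ago2 form could mimic the conjugate, which would run at roughly 140 to 150 kDa because YFP-SUMO1 adds about 40 kDa. Phosphorylation gives little or no shift, and one ubiquitin adds only about 8.5 kDa. Reaching that position would take around five ubiquitins, normally as part of a ladder or smear. N-ethylmaleimide preserves such chains, but they represent a fraction of a few percent of an already small carry-over, with nothing in the capture strongly selecting for them. A prominent, discrete band confined to the wild-type lane is therefore very unlikely.

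Both eluate lanes should be blank or show a faint band near 100 kDa, possibly somewhat stronger with wild-type SUMO1. Neither should show a distinct band at 140 to 150 kDa, although a long exposure might reveal a trace of ubiquitin smear. The inputs should show similar strong 100 kDa bands, perhaps with faint higher species in both. Reprobing for GFP should confirm capture, with a conjugate smear in the wild-type arm and mainly free bait in the mutant arm.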